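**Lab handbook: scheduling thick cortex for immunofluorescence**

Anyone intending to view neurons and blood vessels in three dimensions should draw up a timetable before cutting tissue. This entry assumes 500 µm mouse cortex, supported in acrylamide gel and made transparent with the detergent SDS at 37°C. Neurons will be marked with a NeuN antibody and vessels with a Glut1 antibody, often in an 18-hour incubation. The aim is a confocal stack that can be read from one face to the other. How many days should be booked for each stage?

In this preparation, an 18-hour stain with either antibody goes less deep after three days of clearing than after two. Adding a day to help the antibodies enter therefore works against you.

1. **Fix in 4% paraformaldehyde for 48 hours at 4°C, and embed in 4% acrylamide.** Leave paraformaldehyde out of the gel for these labels. Other targets can have different needs.
2. **Begin with two days of clearing at 37°C.** Use 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9. This step matters most, because two days beats three for both labels and beats one for NeuN.
3. **Wash for a day, then heat at 50°C for an hour.** Use phosphate-buffered saline with 0.2% Triton X-100 for both. Washing removes SDS, and heating improves both labels.
4. **Stain at room temperature with 5 µg/mL fluorophore-conjugated antibody.** This temperature also improves both labels. Book three days for routine sections.
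5. **Verify the clearing time before committing valuable samples.** Not every lab sees the same effect. Clear matched sections for one, two and three days, plus your customary time. Wash them equally and stain for 18–24 hours.
6. **Image the entire thickness at unchanged settings.** Similar surfaces can hide different interiors. Judge the antibody channels, because the nuclear dye DAPI looks the same even when they deteriorate.
7. **Record background-subtracted brightness and the depth at which it falls to half maximum.** Both are necessary, since weak binding can imitate good penetration.
8. **Keep your customary time if it is no worse.** If it loses, choose the best shorter time at which the center can be imaged.
9. **If transparency requires more clearing, try staining a spare for longer.** This rescue is unproven, so inspect the center. Adopt the longer stain if it labels well there, and otherwise switch to thinner sections, which need less clearing.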